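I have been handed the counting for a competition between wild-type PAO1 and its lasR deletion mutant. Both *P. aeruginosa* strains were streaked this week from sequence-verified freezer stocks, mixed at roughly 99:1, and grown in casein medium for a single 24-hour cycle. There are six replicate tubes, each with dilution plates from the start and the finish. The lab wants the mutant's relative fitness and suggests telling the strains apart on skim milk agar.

A milk halo mainly reports the endoprotease LasB, which is only part of what a cell must secrete to live on casein. It also needs the aminopeptidase PaAP. Over many transfers on protein, rpoS mutants can spread that still clear milk but rely on others for PaAP. With an evolved population, I would therefore also test growth on N-acetyl-L-glutamate as the sole nitrogen source.

These tubes, though, hold two verified strains that have spent one day together. A new rpoS mutant has had no realistic chance to reach a frequency that would affect my counts. A halo identifies the wild type here, so I will use milk agar as suggested.

1. I will calculate total CFU per milliliter for each tube at both times from the dilution plates.
2. I will patch randomly chosen colonies onto quarter-strength LB agar with 4% skim milk, include both parent strains, and read clearing after 18 hours at 37°C.
3. I will score enough colonies to count the rare strain properly. At 1%, a hundred patches could easily contain no mutant, so the starting mixture needs a few thousand. This is likely to be my largest source of error.
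4. I will multiply each total by the halo-negative fraction to get mutant CFU and assign the remainder to the wild type.
5. For each strain, I will calculate m = ln(final CFU/initial CFU)/time, and then take w = m(mutant)/m(wild type) for each tube.
6. I will report mean w with a confidence interval across the six tubes, noting the uncertainty in the starting ratio.

If w is convincingly above 1, the mutant has an advantage when rare. Should the lab also want to call it a cheater, I will confirm that it grows poorly on casein alone.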